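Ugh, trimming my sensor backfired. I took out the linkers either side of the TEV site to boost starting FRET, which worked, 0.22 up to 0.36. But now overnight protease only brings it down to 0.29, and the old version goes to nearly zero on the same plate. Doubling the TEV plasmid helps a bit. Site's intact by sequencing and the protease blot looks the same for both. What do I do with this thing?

Put some linker back. You've most likely squeezed the site between the two fluorescent proteins so TEV can barely reach it. A crowded site can stay mostly uncut overnight, which fits with extra protease helping. Use the old sensor meanwhile, since its change of about 0.22 is three times the new one's 0.07.

1. Blot both sensors with anti-GFP, with and without protease. Mostly full-length trimmed sensor confirms poor cutting. If it is largely cut, the fluorescent proteins are probably sticking together, so check that they are monomeric and add A206K to GFP derivatives that lack it.
2. Assuming poor cutting, make a small panel in parallel, with two, four and six flexible glycine and serine residues on each side, stopping short of the original length. Add two versions with the original linker restored on just one side, and one with a charged spacer of about ten residues, such as a FLAG tag, just after the site. That can restore nearly complete cutting, though it may be the length rather than the charge that helps. Keep the glycine of ENLYFQG throughout, since substitutions tolerated in vitro can almost stop cleavage at a crowded site.
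3. Test them alongside the old sensor at the same modest TEV dose, at around six to eight hours as well as overnight, because excess protease or a late reading hides slow cutting. Choose on the size and speed of the change rather than starting FRET.

I wouldn't keep raising the TEV dose, as you'd still have a sluggish sensor. If none of the panel beats the original, keep its linkers and try a circularly permuted acceptor, which changes the orientation and can raise FRET without crowding the site.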